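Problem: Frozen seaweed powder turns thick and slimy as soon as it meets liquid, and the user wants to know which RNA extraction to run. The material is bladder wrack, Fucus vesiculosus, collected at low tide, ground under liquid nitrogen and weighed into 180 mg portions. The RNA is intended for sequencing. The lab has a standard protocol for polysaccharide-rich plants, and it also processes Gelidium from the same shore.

A hasty decision to treat this sample like the Gelidium would probably cost RNA. CTAB is a poor first choice for agar-producing reds, which have fewer interfering compounds and usually yield several times more with quick guanidine lysis and a silica column. Fucus, however, is a brown seaweed, and its abundant phenolics and viscous alginate tend to defeat columns. Go ahead with the usual CTAB extraction, using chloroform without phenol, followed by lithium chloride precipitation. Species and seasons vary, so check yield and integrity on three portions of one powder first.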